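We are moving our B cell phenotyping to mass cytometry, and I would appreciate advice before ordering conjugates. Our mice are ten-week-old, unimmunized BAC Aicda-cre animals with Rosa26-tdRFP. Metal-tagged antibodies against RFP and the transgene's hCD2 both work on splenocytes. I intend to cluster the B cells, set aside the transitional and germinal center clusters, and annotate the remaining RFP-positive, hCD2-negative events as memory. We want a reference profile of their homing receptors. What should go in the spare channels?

Spend them on identifying T2 cells and on recognizing memory without relying on RFP. This driver can recombine the reporter in developing B cells whose hCD2 is too faint to detect. Setting aside the transitional cluster leaves all their older, naive descendants, which may supply most of your RFP⁺ events. The change is in the DNA, so a metal tag reports it just as fluorescence does.

1. Cover CD3, CD19, B220, CD138, CD93, CD43, CD38, GL7, CD21, CD23, IgM, IgD, IgG, IgA, CD73, CD80 and PD-L2.
2. Run a pilot before annotating anything, since findings from different groups disagree and your background may be lower. In every mouse, divide the RFP⁺ percentage of T2 cells (CD93⁺, IgM-high, CD23⁺) by the RFP⁺ percentage of mature non-germinal-center cells. The quotient is a rough developmental share, assuming that labeling holds steady and labeled cells survive equally well. If the percentages are similar, RFP alone is nearly useless for finding memory. Cre-negative samples only test antibody background.
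3. Define a candidate population of live, single CD3⁻CD19⁺B220⁺CD138⁻ events that are CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻. CD3 matters because some T cells carry the label.
4. Annotate candidates as switched memory only when they lack IgM and IgD, ideally with IgG or IgA present.
5. For unswitched memory, remove CD21-high, CD23-low marginal zone cells and require CD73, CD80 or PD-L2 on the IgM⁺ remainder. State that memory lacking all three is missed. That loss is preferable to a reference dominated by naive homing receptors.
6. If events are sparse, pool mice without relaxing these definitions. You could also immunize and use a tagged antigen four or more weeks later.
7. Since the instrument destroys cells, sort matching populations from a reserved aliquot. Compare their share of mutated JH4 intron sequences with unlabeled naive and germinal center cells, reading the result as enrichment rather than purity.

Repeat the pilot whenever the driver, reporter or age changes.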